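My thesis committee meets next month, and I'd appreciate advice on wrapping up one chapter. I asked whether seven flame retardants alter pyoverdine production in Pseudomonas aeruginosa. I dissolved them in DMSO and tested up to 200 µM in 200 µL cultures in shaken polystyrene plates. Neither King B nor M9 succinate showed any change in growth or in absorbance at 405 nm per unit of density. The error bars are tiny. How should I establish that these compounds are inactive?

Spend part of that month repeating the test in well-aerated flasks. Your error bars show that the result is reproducible in wells, but wells can be short of oxygen despite shaking, whichever medium they contain. That may keep untreated cells from making much pyoverdine and obscure an inhibitor. The hidden loss can be substantial, from roughly a quarter to over three-quarters.

First, prepare 50 mL Erlenmeyers containing just 5 mL of M9 succinate, and shake them at around 180 rpm. Keeping to one-tenth of the volume matters most. Carry all seven compounds forward at 200 µM, as long as growth remains normal, because nothing in your screen predicts which might respond.

Second, inoculate plates on the same day from the same starters, matching medium, DMSO and temperature. Use at least three biological replicates, with DMSO controls in both vessel types. Record growth curves so that you can sample the same phase in each.

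Third, spin down the cells and read the supernatants at 405 nm. Subtract blanks containing compound without bacteria, since undissolved material scatters light, and divide by culture density.

Fourth, compute R = normalized treated signal / normalized control signal separately for flasks and plates. Give its confidence interval, and express the reduction as 100 × (1 − R) percent. Compare R across formats, and check whether plate controls make less pigment, which would suggest that the wells were restrictive.

You can write "no substantial effect under these conditions" when both intervals exclude a change you consider meaningful. Conflicting results both belong in the chapter, followed by dose responses in the vessel that shows the effect. If time runs out, confine your conclusion explicitly to microplate cultures.

Tell your committee that the evidence behind this precaution is limited and its mechanism unsettled. Your compounds might also stick to polystyrene or mix and disperse differently in wells. An oxygen explanation would need a series of fill volumes in identical flasks, preferably with dissolved oxygen readings.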